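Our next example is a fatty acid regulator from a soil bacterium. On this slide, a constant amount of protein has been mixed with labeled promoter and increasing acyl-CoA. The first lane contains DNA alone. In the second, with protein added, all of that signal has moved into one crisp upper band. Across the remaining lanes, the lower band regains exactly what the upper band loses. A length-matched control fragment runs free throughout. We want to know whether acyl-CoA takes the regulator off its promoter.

The customary move is to read growing free probe as release, and its weakness is that DNA can also return from a precipitate. Some proteins clump nonspecifically with DNA, leaving it in the tube or the well. A ligand that prevents the clumping brightens the free band with little change in affinity. Even a mutant that cannot bind ligand won't tell those stories apart, since it fails to respond in both. When you see loaded wells, vanished signal, or free probe rising beside an unchanging complex, you clear the samples by centrifugation and measure affinity in solution.

Now look again at lane two. The entire input is in a discrete complex before any ligand arrives, and that complex pays for all the free DNA appearing later. Nothing is left over to be precipitate, and the control fragment shows that the interaction is selective.

So we take this gel at face value. Divide each lower band by the signal in lane one, plot that fraction against acyl-CoA concentration, and read off the dose giving half-maximal release under these conditions. Repeat the series for error bars. Acyl-CoA does release this regulator from its promoter.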